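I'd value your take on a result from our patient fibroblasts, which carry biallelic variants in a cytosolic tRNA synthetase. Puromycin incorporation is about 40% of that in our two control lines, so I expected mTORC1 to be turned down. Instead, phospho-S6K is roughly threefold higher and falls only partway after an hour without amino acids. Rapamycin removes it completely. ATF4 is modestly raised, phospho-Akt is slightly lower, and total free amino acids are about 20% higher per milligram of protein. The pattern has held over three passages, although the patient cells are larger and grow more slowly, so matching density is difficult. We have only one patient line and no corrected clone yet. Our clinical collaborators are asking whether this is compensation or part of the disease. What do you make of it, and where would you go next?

My best bet is that mTORC1 is high because translation is low. Unused amino acids can accumulate and sustain signalling during starvation. Uncharged tRNA could explain the ATF4 through GCN2, and S6K feedback the lower Akt.

I'd tell the clinicians it is probably secondary, but one line cannot establish whether it helps or harms.

Start with lentiviral wild-type rescue, which is quicker than a corrected clone. Meanwhile, follow individual amino acids and phospho-S6K through four hours of starvation at two densities, normalising pools to cell volume. A delayed fall in both supports sparing, whereas persistent signalling after depletion suggests altered regulation.

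Then try 0.1 to 2 nM rapamycin. Better tRNA charging and survival would suggest harmful activation, while disproportionate deterioration relative to controls would favour compensation.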